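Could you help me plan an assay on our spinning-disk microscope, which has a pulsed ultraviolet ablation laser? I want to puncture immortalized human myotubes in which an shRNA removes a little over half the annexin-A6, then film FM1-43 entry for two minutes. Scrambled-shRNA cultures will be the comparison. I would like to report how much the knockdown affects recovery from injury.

Plan to find each cell again after filming. With two-photon wounds, roughly half of these knockdown traces creep upward or level off too high to call, yet most wounded cells detach within an hour and few controls do. A tally of obvious dye failures can therefore understate the effect. That is known for one line and one shRNA, and labs get differing results, so check it with your ultraviolet laser.

Grow both groups on gridded glass and choose a pulse energy that most controls survive. Record the positions of targets and of neighbors you will leave unwounded. Use controls with and without calcium to sort the movies into repaired, unrepaired and undetermined. An hour after injury, mark every mapped cell attached or missing, keeping missing cells in the denominator. Add a viability stain, because attachment alone cannot tell you whether a membrane resealed. Repeat in independent experiments.

If unwounded neighbors vanish or dead cells stay put, set attachment aside. If traces are ambiguous and the extra loss requires a wound, report loss and viability beside all three dye classes.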